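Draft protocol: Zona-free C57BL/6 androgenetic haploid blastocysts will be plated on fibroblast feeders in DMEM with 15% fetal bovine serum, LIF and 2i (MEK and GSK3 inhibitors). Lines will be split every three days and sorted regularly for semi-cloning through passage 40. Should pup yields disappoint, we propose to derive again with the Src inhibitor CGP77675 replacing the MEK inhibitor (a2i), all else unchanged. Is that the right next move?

Comments: The fallback changes one ingredient but still uses a single recipe for both founding and long-term upkeep. Removing a fast source of damage can leave a slower one in place, and an early success then hides what accumulates over many divisions.

Here, a2i should improve the early passages, but with serum still present, methylation at the paternal H19 and IG regions gradually falls, along with birth rates. You would approve the fix and lose the benefit later. Serum is probably at fault, although the medium change below alters other components too. It can't be omitted altogether, since outgrowths begun without it fail to passage. Revise the fallback as follows.

1. Start from fresh blastocysts, because changing the medium doesn't restore imprints lost in 2i.
2. Include 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and feeders from plating onward.
3. Grow the outgrowths and first one or two passages in DMEM with 15% serum.
4. Switch permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX.
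5. Bisulfite-sequence both regions early and late, and inject from lines highly methylated at both.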